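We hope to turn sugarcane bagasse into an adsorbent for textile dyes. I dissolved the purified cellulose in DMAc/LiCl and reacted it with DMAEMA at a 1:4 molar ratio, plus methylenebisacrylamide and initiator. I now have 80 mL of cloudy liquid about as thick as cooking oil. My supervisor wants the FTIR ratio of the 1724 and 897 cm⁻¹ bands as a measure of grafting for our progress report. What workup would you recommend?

A quick precipitation could overstate grafting tenfold or more, because water locks crosslinked PDMAEMA particles inside the cellulose, where washing cannot remove them.

Take them out while the cellulose is dissolved. Thin a portion to five times its volume with water-free DMAc/LiCl, spin for 10 minutes at roughly 1,450 × g, and run the supernatant through a 10–16 µm frit. Only then precipitate it in water, wash for five days, vacuum-dry and record your ratio as a relative index. Check the washed pellet too, since a band at 897 cm⁻¹ means your filtrate may be unrepresentative.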